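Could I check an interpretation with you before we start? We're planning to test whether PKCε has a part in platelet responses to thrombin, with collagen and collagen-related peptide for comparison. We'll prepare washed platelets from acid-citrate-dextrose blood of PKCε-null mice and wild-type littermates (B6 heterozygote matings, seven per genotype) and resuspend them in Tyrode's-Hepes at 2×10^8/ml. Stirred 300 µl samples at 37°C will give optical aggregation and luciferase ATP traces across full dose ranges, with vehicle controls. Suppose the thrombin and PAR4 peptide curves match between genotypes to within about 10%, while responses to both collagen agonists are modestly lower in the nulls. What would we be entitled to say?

Let's draw two routes into the platelet. Thrombin works mainly through PAR4 and G proteins in mice, while collagen-related peptide works through GPVI and tyrosine kinases, as collagen largely does. Both routes feed secretion and aggregation. Matching thrombin and PAR4 curves tell us that this shared machinery works, and full dose ranges mean that we aren't hiding a defect behind saturating stimulation.

We should ask whether lifelong deletion has raised other PKC isoforms enough to cover for PKCε. To conceal a major thrombin role, that adjustment would have to restore both aggregation and ATP release across the doses, for two agonists, while leaving the collagen responses impaired. That is possible, but nothing here suggests it, and a small or redundant role is the simpler explanation. A blot for the other main isoforms would be a useful supporting check, although our conclusion that platelets manage without PKCε doesn't depend on it.

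We should also ask whether the nulls simply carry less GPVI. A reduction large enough to shift the curves would give this pattern, and flow cytometry would readily detect it. We have no particular reason to expect one, and it would change the mechanism we propose while leaving the selective defect intact. Likewise, collagen responses depend heavily on released ADP and thromboxane, so these traces cannot locate the exact step affected.

We would be entitled to say that PKCε is not required for thrombin- or PAR4-induced aggregation and dense-granule secretion in washed mouse platelets under these conditions, within the roughly 10% agreement observed and its confidence limits. We could also say that its loss modestly reduces collagen responses, with collagen-related peptide pointing to a contribution to GPVI-mediated activation. We would keep that claim to these readouts and to mice, since human platelets differ in their PKC isoforms and thrombin receptors.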